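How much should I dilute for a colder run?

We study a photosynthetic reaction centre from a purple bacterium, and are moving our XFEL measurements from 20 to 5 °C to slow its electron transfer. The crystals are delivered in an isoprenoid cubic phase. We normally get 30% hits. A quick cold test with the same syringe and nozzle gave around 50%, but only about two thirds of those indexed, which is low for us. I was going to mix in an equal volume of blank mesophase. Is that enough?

**Accepted answer**

Hold off, because diluting would probably cost you data. Your nozzle is unchanged, but your stream may not be. When cubic phase stiffens in the cold, it can come out broader and build up in blobs where the pulses used to cut it cleanly. Each shot passes through more sample, so you get more hits and more double hits.

Start by confirming that your lipid and buffer remain cubic at 5 °C, ideally by SAXS. None of this holds for a crystallized matrix. Sharp wide-angle rings warn of that or of ice. A broad 4.6 Å halo shows fluid chains but cannot identify the phase.

Next comes the most useful check: record video where the beam meets the stream, with X-rays on. Extruding offline hides much of the change. Take dozens of widths at each temperature to average out the blobs, and calculate r = mean cold width / mean warm width.

With crystals scattered at random, hit fraction H corresponds to λ = −ln(1 − H) crystals per shot, or 0.36 for your warm run. Cold hits should be roughly 1 − exp(−rλ), so a doubled width would give 51%. This is a crude prediction with little experimental backing, so trust a short pilot under your final settings over it.

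The proportion of hits containing exactly one crystal is −(1 − H)ln(1 − H)/H. That is 83% at your warm rate and 69% at your cold rate, so two thirds is about right. Only a much lower figure would send me hunting for spurious hits or damage.

Now count per collected frame: 0.30 × 0.83 is about 25%, whereas 0.50 × 0.69 is about 35%. Plan sample and hours on that basis. Single-crystal yield doesn't turn over until about 63% hits.

Finally, open some unindexed hits, and turn on multi-lattice indexing if you see overlaps. Check quality by merging equally many warm and cold patterns.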